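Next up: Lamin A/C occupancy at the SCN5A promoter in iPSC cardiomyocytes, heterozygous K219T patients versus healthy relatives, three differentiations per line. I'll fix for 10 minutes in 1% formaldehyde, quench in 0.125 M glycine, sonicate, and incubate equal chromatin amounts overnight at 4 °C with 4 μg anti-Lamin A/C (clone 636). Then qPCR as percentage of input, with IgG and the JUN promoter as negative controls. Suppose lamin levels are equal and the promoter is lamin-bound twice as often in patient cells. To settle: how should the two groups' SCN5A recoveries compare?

Patient cells should give about twice the SCN5A percentage of input seen in relatives' cells. With equal chromatin and identical processing, recovery scales with the fraction of promoter copies crosslinked to lamin. Background will pull the raw ratio somewhat below two: for illustration, 0.10% specific recovery versus 0.20%, each with 0.02% background, reads as 1.8-fold.

Could clone 636 simply capture K219T lamin better? Patients are heterozygous, so with roughly half their lamin mutant, it would need to be recovered about three times as efficiently to produce a doubling on its own. A single substitution is much more likely to leave binding unchanged or weaken it, and an overnight incubation with 4 μg of antibody should blunt modest affinity differences. This is no reason to alter the prediction.

IgG and JUN should stay low and similar in both groups. Average the three differentiations within each line, then compare the groups, expecting roughly twofold higher background-corrected SCN5A recovery in the patients.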